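Isotope exchange is meant to reveal which amino acid an enzyme domain activates. It labels ATP only when the reaction runs backwards, so a working domain can stay silent, probably because it barely reverses. Any assay demanding an additional step can overlook real activity.

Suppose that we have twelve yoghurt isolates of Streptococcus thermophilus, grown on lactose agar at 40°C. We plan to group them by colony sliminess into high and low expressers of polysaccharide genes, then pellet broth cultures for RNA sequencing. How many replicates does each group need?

The grouping rests on a consequence of expression, and consequences can fail separately. Polymer release may be to sliminess what reversal is to exchange, putting strong expressers in the low group. Replication cannot repair that.

Among colanic acid producers in E. coli, plates cannot rank expression: sliminess probably reflects shedding, and anchored capsule can keep cells from pelleting. For these isolates, both are suspicions to test first. Spin 1 ml at 3,300 × g for 10 minutes, and compare mid-depth with starting turbidity. If cells stay suspended, extract RNA from whole culture. Measure a polysaccharide synthesis transcript by RT-qPCR in all twelve, form the groups from those values, and calculate replicate numbers from the scatter between independent cultures.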